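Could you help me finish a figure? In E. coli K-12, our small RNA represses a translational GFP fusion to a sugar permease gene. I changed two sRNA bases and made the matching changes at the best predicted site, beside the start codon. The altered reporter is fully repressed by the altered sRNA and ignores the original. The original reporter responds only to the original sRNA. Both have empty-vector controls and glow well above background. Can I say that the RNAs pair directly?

Yes. Your constructs support direct pairing at that site, and you can write them up as they stand.

This kind of experiment needs extra reporters when the same stretch of sRNA binds two places in one mRNA. The sRNA mutation then damages both contacts, and repairing one can give poor rescue or leave the reporter sensitive to the original sRNA. Your altered reporter, however, regains full repression with its matching partner and ignores the original. Changing one site has switched specificity completely, so there is no missing rescue for a second site to explain.

For the figure, subtract background fluorescence, then divide each reporter's empty-vector signal by its signal with each sRNA. Use that reporter's own control, since leader substitutions can alter basal translation. Plot the four fold-repression values with their biological replicates, and draw the duplex beside them with the substitutions marked. State that either mutation alone disrupts regulation and that the two together restore it. You need no further cloning for this claim.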